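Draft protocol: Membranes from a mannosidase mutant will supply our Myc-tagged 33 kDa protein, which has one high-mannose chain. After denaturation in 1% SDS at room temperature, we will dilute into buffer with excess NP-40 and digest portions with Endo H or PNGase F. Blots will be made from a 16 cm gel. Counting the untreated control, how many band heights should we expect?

Comments: Inhibition of PNGase F by SDS is already covered by the NP-40. The count turns instead on whether a very small modification is visible. Percentage mass is an unreliable guide to that, because a modification may also alter how a chain binds detergent and moves through the mesh.

Both enzymes remove most of the sugar, but Endo H spares the innermost GlcNAc. Arithmetic would suggest two heights, and you might write off a third as uneven running.

Expect three, provisionally. The Endo H band should fall clearly below the control, and it can remain just above the PNGase F band despite weighing only 203 Da more. This probably reflects more than mass, and rests on one similar protein. Use it to test your gel:

1. Take both digestions to completion.
2. Load them side by side, aiming for fine bands of equal intensity.
3. Repeat the run, and claim to distinguish one sugar from none only if the small step persists.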